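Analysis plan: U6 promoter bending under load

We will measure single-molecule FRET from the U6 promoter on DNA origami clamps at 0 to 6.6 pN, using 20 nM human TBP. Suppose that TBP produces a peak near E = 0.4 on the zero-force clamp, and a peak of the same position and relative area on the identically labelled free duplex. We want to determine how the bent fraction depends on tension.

The peak near 0.4 will be counted as TBP-bent DNA. A population in this region deserves suspicion when it needs the carrier, because origami and TBP together produce extra density at about 0.4–0.5 that a duplex with TBP does not show. Here the duplex gives the same peak at the same size. The origami is therefore not needed to produce it, whatever causes that other density. This is also where U6 lies when bent by TBP alone, and treating the peak as a fixed background would remove the signal we intend to measure.

Analysis will follow the usual steps:

1. We will locate the unbent peak by fitting one Gaussian to the protein-free histogram at each force.
2. We will fit the unbent and bent populations in the TBP samples, letting both areas vary.
3. We will divide the bent area by the sum of the two areas for each replicate.

We will plot the mean of that fraction, with replicate error, against force.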